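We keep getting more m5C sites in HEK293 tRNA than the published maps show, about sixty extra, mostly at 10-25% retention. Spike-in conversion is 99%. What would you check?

My first suspect is incomplete conversion in folded tRNA. A spike-in at 99% shows the chemistry worked, but unless it is similarly structured it says little about GC-rich stems. Plot the sixty sites on the cloverleaf and look at individual reads. If they cluster in stems, with neighbouring Cs retained on the same molecules, that is your answer. Try discarding reads with three or more retained Cs outside known sites, so that you don't penalise real methylation at 48-50. The bench fix is better denaturation, for example three cycles of 70°C for 5 minutes and 60°C for 45 minutes, at some cost in yield.

Next I'd check misalignment. Conversion makes related tRNAs even more alike, so reads from a methylated relative can land on the wrong gene or in the wrong register, especially around the variable loop. Realign to collapsed mature sequences with CCA added, include mitochondrial tRNAs, and require at least 30 nt. Sites that vanish or move were mapping artefacts. Also confirm that your numbering matches the published maps, since an offset makes known sites look new.

Then consider other modifications and thin coverage. Sites at position 32 or in the variable arm of tRNA-Ser may be m3C, which can disturb both conversion and reverse transcription, and AlkB pretreatment should reduce those. For any at 20, 20a or 20b, check whether some pooled genes encode T there, because TGIRT often reads acp3U as C, even after AlkB. If so, look for C in those members' reads without bisulfite, assigning them by other positions. Trim primer-derived bases from read ends, and require about 50 independent molecules in each replicate. Apply the published thresholds too, because a 20% cutoff alone would remove many of your calls.

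I'd do the reanalysis first, as it takes a day. For the survivors, run unmodified in vitro transcripts of three or four affected tRNAs alongside your RNA. Retention in those is an artefact. A site that converts in the transcript and disappears in NSUN2, NSUN6 or DNMT2 knockout cells is convincing, and existing knockout datasets may save you the experiment. Until then, report the extras as candidates.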